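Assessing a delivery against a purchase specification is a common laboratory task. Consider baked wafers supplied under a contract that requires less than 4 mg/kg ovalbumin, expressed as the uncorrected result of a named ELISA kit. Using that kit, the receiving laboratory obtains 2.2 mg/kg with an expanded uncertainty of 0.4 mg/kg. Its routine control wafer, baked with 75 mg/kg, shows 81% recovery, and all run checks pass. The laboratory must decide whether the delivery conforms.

The contract defines its limit as an uncorrected kit result, so no conversion to true content is involved. When a limit concerns actual content, a concentrated control can mislead, because recovery from baked food may be about half as great at trace levels. References baked near the limit are then required. Here, the reading itself is the specified quantity, and the control serves only to check the run. Compare directly: 2.2 + 0.4 = 2.6 mg/kg, which is below 4. The delivery conforms, and the result should be reported as uncorrected, with the kit named.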